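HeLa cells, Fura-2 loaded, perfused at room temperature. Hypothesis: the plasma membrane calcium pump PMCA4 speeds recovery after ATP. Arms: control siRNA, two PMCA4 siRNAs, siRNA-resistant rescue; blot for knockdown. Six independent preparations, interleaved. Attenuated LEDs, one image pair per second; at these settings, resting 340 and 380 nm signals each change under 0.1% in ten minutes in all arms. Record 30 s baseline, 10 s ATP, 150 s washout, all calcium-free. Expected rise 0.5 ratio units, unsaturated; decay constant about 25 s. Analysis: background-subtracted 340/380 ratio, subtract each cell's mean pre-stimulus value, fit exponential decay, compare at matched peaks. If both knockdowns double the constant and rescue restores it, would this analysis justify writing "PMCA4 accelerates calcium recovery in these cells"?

Let's start with whether the optics could manufacture a slow tail. Subtracting a fixed baseline leaves any drift in the trace, and Fura-2 bleaching need not cancel in the ratio. But each channel changes by under 0.1% in ten minutes in every arm. Over a 190-second recording, that implies a ratio drift below about 0.001 for a resting ratio near one, against a response of 0.5. That cannot double a decay constant.

What about the fit? One pair per second samples a 25-second decay well, and even at 50 seconds the washout covers three time constants, or 95% of recovery. The ratio is not strictly linear in calcium, but you are unsaturated and comparing matched peaks, so the distortion should be similar across arms. The constant describes the ratio, which is adequate for a claim about faster or slower recovery.

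Then there is what else shapes the decay. Calcium-free solution removes influx, including store-operated entry. ER uptake and mitochondria still contribute, but they would tend to dilute the effect of losing one pump. Release could continue briefly as ATP washes out, and the dye itself buffers calcium. However, interleaving protects against differences in perfusion or loading from day to day, and either artefact would have to follow both siRNAs and then reverse with rescue across six preparations. That same pattern answers the off-target concern.

Could PMCA4 act partly indirectly, say by altering stores or how quickly release stops? It could, and that would matter if you were reporting its extrusion rate. Your sentence only says that having PMCA4 makes recovery faster, which is exactly what knockdown and rescue test.

So yes, if the blot confirms knockdown and that pattern holds across the preparations, the analysis justifies "PMCA4 accelerates calcium recovery in these cells". Run it as planned.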